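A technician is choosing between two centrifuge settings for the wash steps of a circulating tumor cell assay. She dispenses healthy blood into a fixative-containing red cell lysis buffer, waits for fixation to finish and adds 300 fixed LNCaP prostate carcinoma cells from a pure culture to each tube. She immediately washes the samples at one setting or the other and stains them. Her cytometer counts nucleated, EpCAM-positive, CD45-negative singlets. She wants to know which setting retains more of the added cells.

**Question 1. When can requiring CD45 negativity hide tumor cells?**

It can do so when living tumor cells have spent time with leukocytes, as in a patient's circulation or hours of coculture. Some acquire CD45, with leukocyte vesicles being one route. Those samples call for a separate lineage cocktail and verification of ambiguous EpCAM-positive events.

**Question 2. Does that concern alter this experiment?**

It does not. The LNCaP cells grew alone, and both they and the blood were fixed before mixing. There was no period of living contact in which to gain CD45, so her standard gate is appropriate.

**Question 3. How should she choose the setting?**

She should run replicate spiked tubes and unspiked blanks at both settings, keep the gates identical and acquire each sample completely. For each tube, she subtracts the matching blank count, divides by 300 and multiplies by 100 to obtain percent recovery. She should adopt the setting that gives consistently higher recovery without extra clumping or damage.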